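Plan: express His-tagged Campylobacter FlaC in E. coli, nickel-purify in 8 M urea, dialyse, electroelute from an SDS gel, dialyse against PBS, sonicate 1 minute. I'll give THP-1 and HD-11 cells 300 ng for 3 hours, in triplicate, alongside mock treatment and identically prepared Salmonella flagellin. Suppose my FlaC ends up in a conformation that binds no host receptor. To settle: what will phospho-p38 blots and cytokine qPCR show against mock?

If my FlaC binds no receptor, any response has to come from something travelling with it. My first worry is E. coli endotoxin, since both lines can respond to it, HD-11 especially, with the same p38 phosphorylation and cytokine induction I am measuring. Nickel purification and dialysis alone could easily leave enough. But I am also cutting the protein out of an SDS gel. SDS dissociates LPS from protein, and the rough LPS of ordinary expression strains runs near the dye front, well away from FlaC at roughly 27 kDa.

How much would have to survive? Assuming about 1 mL per well, a clear response might need roughly 0.1 ng of LPS, or a few endotoxin units per microgram at my 300 ng dose. That is commonplace in a nickel eluate, but much less likely in a cleanly excised band. Lipoproteins could stimulate TLR2, but they would have to survive the denaturing column and also comigrate with FlaC, and the most abundant one is far smaller.

What about residual SDS stressing the cells? Even if the protein kept its full load of about 1.4 times its own mass, I would be adding only around 0.4 µg/mL, well below the tens of micrograms per mL that typically damage cells. Dialysis, dilution and any serum albumin should take care of the remaining free detergent.

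So I expect FlaC-treated THP-1 and HD-11 cells to look essentially like mock, with basal phospho-p38 and no convincing cytokine induction. Salmonella flagellin generally retains TLR5 activity after denaturation and refolding, so it should raise transcripts such as IL-8 and IL-1β to the extent that each line expresses TLR5, although its p38 signal may have faded by three hours.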